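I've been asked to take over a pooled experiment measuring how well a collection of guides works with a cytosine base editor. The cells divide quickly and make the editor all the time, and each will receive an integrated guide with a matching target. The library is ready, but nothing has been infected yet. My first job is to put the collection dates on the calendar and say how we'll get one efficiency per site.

My instinct is to wait a month, since an edited base stays edited. But I'm measuring a fraction of a growing population. If the editor burdens cells, those with little activity could take over, and carrying more cells only protects me against random drift. That mechanism is unproven, but editing and replicate agreement can both slip from around week three. The first week isn't an automatic choice either, because editing may still be climbing.

So I'll infect two independent cultures at about 800 cells per construct and rely mainly on days 10, 14 and 17. That timing has support from only one cell line, so I'll bracket it with days 3, 6, 21 and 27.

Using guides with at least 100 reads throughout, I'll follow mean editing at positions 4–8 and look for consecutive days near the top where replicates and neighboring harvests correlate well. Later days stay only if editing and agreement last.

Across those days, I'll divide summed edited reads by summed total reads per site, within each culture. Three harvests from one flask still count as one replicate. I'll merge cultures after checking correlation and mean squared differences, then allow for recombination by dividing by each guide's correctly paired fraction from an early sample.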